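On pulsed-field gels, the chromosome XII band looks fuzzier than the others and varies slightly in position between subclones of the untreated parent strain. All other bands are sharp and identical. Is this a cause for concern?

No, this is normal for chromosome XII. It carries the ribosomal DNA array, typically 100 to 200 tandem copies of a 9.1 kb unit, which continually gains and loses repeats through recombination. A difference of just 20 copies changes the chromosome by about 180 kb. Each subclone starts from a cell with its own array length, which explains the shifts, and new variation arises as the culture grows, which explains the fuzziness. With every other band sharp and identical, your plugs are good and the parent looks stable.

You can carry on with this strain. Run the same batch of parent plugs on every gel, and don't score a modest shift in XII alone as a rearrangement in treated clones. A shift deserves follow-up when another band also moves, disappears or appears, in which case a Southern blot with single-copy probes from either side of the array will help identify a translocation.

If you ever need to demonstrate the cause, digest plugs with BamHI, which does not cut within the repeats, and probe for rDNA. The released array should vary in step with the whole chromosome. For better resolution at this size, try 0.8% agarose at 3 V/cm and 14 °C, with switch times ramped from 300 to 900 seconds over about 68 hours.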